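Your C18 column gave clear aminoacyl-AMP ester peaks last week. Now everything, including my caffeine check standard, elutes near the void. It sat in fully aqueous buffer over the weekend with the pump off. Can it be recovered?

Yes, very probably. This sounds like dewetting, often called phase collapse. When flow stops in fully aqueous buffer, water withdraws from the hydrophobic pores and your analytes no longer reach most of the surface. The bonded phase is normally unharmed.

Flush with 10 column volumes of water to remove salts, then 20–30 volumes of acetonitrile or methanol at normal flow, within the pressure limit. Step down through 50% organic in water, then equilibrate with 20 volumes of starting eluent. One volume is about 1.5 mL for a 150 × 4.6 mm column. Inject caffeine and compare its retention with last week's before using any ester sample.

If it still elutes early, make fresh eluents and try another column. Early elution on both points to swapped lines or a leaking proportioning valve delivering too much organic. If only the original fails, try isopropanol at low flow for an hour, and replace the column if that doesn't help.

To prevent a repeat, keep 3–5% organic in the eluent if your separation allows, and store the column salt-free in about 65% acetonitrile. If the esters need a fully aqueous start, an aqueous-compatible C18 is worth buying.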